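# Mycobacteria-infected THP-1 cells give two gasdermin D bands near 30 kDa, and only the upper matches the pore-forming fragment

When you immunoblot infected macrophages for gasdermin D (GSDMD), it is natural to call any band near 30 kDa the pore-forming N-terminal fragment, especially if a second antibody agrees. However, PMA-differentiated THP-1 cells infected with *Mycobacterium tuberculosis* H37Rv (MOI 5, 1–3 days) give two bands at 30–32 kDa. Two different anti-GSDMD antibodies detect both, so both come from GSDMD. Only the upper co-migrates with the canonical fragment induced by LPS plus nigericin. Approximate size and antibody agreement therefore cannot identify that fragment.

The lower band may reflect alternative cleavage, but this isn't proven, and it could instead be the canonical fragment trimmed or modified in dying cells or lysates. Whether it forms pores isn't established. Summing the bands could overestimate canonical cleavage, while excluding the lower could underestimate it.

The doublet also appears with *M. kansasii* and nonpathogenic *M. smegmatis*, so it is not a marker of virulence. Primary human monocyte-derived macrophages show no detectable cleavage over three days of *M. tuberculosis* infection. Don't assume that the doublet or its band order carries over to other cells, infections or gel systems, or that those give a single band.

Even the matching band shows cleavage rather than GSDMD-dependent death. In *M. tuberculosis*-infected THP-1 cells, neither the GSDMD inhibitor disulfiram (20 µM) nor caspase-4/5 deletion reduces death, although the deletion markedly reduces IL-1β secretion. Test that dependence separately before claiming pyroptosis.

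A reference lane works for assigning the bands. Treat differentiated THP-1 cells with 100 ng/mL LPS for 4 hours, then 20 µM nigericin for 30 minutes, and run their lysate beside infected and matched uninfected lysates on a 12% Bis-Tris gel. If one well-resolved band aligns with the reference, ordinary densitometry is sufficient.

For a doublet, report the band that doesn't match separately as unassigned, without calling it active or inactive, and say whether including it changes your conclusion. Quantify a band as the canonical N-terminal fragment only when it co-migrates with the reference on the same gel.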